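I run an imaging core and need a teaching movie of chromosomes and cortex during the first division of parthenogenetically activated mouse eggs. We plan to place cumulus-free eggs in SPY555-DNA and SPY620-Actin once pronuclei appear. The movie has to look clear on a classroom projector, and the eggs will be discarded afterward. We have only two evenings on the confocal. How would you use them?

Spend the first evening testing zona removal. In fertilized mouse eggs it is said to boost labeling substantially, even though the zona is porous and these dyes are small. The evidence is one group's unquantified observation and does not cover parthenotes. Simply turning up the laser, however, could disrupt the division you want to show.

Pass half the eggs through acid Tyrode's in small batches, watching and withdrawing them immediately when the zona vanishes. Rinse gently in several KSOM drops. Stain each half in 500 µL oil-free KSOM with 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin for 1.5 hours at 37°C in humidified 5% CO₂. Wash into both dyes at 1:1,500, mount, and overlay with oil.

Image both halves with the same unsaturated settings, subtract background, and divide stripped by intact intensity in each channel. Check cleavage against unstained eggs of both kinds.

On the second evening, film the brighter preparation, provided it divided normally. Use an exposure established on that preparation, because one suited to intact eggs may overexpose stripped ones.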